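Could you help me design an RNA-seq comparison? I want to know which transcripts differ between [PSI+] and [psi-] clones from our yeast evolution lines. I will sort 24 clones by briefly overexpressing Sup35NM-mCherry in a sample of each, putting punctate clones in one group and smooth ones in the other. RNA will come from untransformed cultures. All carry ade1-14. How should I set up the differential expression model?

Fix the group labels before building the model. [PSI+] clones usually look smooth with Sup35NM-mCherry, even though that fusion passes functional tests. Your "[psi-]" group could therefore hold most of the prion carriers, blurring the contrast however deeply you sequence.

Sort with Sup35NM-GFP, and redo any clone judged negative by mCherry alone. Induce known [PSI+] and [psi-][pin-] strains of the ancestral background alongside, and compare the fractions of cells with foci. Believe a smooth clone only if the positive shows clear foci. Include a [psi-][PIN+] strain too, because overexpression can create new rings or dots there.

Next, confirm each label in uninduced cells. In a [PSI+] clone, suppression of ade1-14 should disappear after three passages on 4 mM guanidine hydrochloride. Do this on separate copies, and keep your plan to extract RNA from untransformed cultures, since the GFP fusion increases toxicity in [PSI+] cells.

Then balance the groups across library batches and model expression on batch and confirmed prion status, using independent lines as replicates. Leave unresolved clones out.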